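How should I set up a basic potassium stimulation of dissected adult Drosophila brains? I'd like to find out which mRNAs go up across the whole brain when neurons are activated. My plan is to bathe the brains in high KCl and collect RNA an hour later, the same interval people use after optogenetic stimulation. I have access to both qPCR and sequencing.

Leave the brains in KCl for 90 minutes before collecting RNA. The one-hour interval works for firing driven by light or heat, but with potassium it yields mainly stress genes and only around a twofold rise in the markers hr38 and sr. Waiting another 30 minutes nearly triples the number of induced genes and enlarges the changes. Why KCl takes longer is unknown.

Dissect 8–10 intact brains per condition from adults about a week old. The saline contains, in mM, 108 NaCl, 5 KCl, 2 CaCl2, 8.2 MgCl2, 4 NaHCO3, 1 NaH2PO4, 5 trehalose, 10 sucrose and 5 HEPES, at pH 7.5 and 265 mOsm. For stimulation, make the same solution with 28 mM NaCl and 85 mM KCl.

Collect one control straight after dissection and another after 90 minutes in ordinary saline. The second shows what incubation does by itself.

Even with the longer treatment, hr38 and sr will fall short of their responses in living flies stimulated optogenetically or thermogenetically. Judge your induction against the time-matched saline brains.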